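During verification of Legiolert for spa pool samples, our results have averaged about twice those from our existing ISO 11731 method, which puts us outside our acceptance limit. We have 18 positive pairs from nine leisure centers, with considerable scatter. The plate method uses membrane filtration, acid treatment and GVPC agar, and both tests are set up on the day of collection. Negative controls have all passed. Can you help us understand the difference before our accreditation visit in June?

Most likely your plates are under-recovering, as Legiolert often reads higher. First check volume and dilution factors, and compare L. pneumophila only. Then consider:

1. Plate losses. Filtration, acid and GVPC each reduce recovery, and overgrowth hides colonies. Run spiked spa water by both methods, with and without plate acid treatment, against a direct BCYE count.
2. Legiolert false positives. Other bacteria can inflate counts at one pool while another's are real, and negative controls won't reveal this. Before discarding each tray, subculture random positive wells on GVPC and BCYE with and without cysteine, and identify the growth. If any fail to confirm, test the rest and recalculate using confirmed wells.
3. Scatter. Plot paired log ratios by center and calculate the mean's confidence interval, following ISO 17994. Add pairs if it includes zero.

If the wells confirm at every center, document higher recovery and justify a revised criterion, keeping the original failure on record. Otherwise, keep reporting by plate while you review Legiolert pretreatment.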